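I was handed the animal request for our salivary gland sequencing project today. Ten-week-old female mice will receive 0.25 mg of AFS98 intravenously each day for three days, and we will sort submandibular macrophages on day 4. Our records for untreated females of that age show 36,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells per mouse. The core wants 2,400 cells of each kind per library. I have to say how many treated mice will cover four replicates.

My biggest unknown is how many CD206+ cells will remain. Both populations require CSF1R during development, but that does not tell me what three days of blockade does to established cells. I expect a steep fall in CD11c+ cells. CD206+ cells can be relatively spared on a schedule like ours, yet can fall markedly with 3 mg in total given intraperitoneally. Labs differ, and dose, route, sex, timing and gating are all untested explanations. I cannot bank on sparing.

First, I will use our age-matched sorted yields as baselines. Imaging could promise more CD206+ cells than digestion delivers.

Second, I will give each subset a provisional retention of 0.05, the cautious end of a 0.05–0.2 planning range. That leaves 1,800 CD11c+ and 200 CD206+ cells per mouse.

Third, I will divide the required cells, multiplied by a safety factor, by each treated yield. With a factor of 1.5, I need 3,600 cells, which takes two mice for CD11c+ cells and eighteen for CD206+ cells. The larger number governs, giving 72 mice for four replicates. If CD206+ retention were 0.75, however, that subset would yield 3,000 cells and need two mice after rounding up. CD11c+ cells would then be the scarcer product, and eight mice would cover everything.

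Fourth, I will settle that enormous difference with a few treated and isotype mice on our exact schedule. For each subset, I will divide treated cells per gland by control cells per gland and redo the arithmetic. Total macrophages would hide the minority's response, and percentages could rise without any gain in cells.

Fifth, I will stain sections for IBA1 and CD163, in case cells missing from the sort are still in the tissue.

I will mark 72 as provisional, and I will describe the depletion as selective only if counts and sections both support it.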